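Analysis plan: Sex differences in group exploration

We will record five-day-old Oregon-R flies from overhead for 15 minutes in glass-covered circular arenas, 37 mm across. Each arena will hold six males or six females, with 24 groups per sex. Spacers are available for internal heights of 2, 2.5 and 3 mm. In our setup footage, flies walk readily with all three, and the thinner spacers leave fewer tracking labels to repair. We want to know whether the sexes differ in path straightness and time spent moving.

Both sexes will be filmed at 3 mm. A 2 mm ceiling permits walking but distorts locomotion roughly one and a half times as much in females, probably because they are larger, so identical arenas can manufacture a sex difference. We will not assume that 2.5 mm is harmless.

We will accept the extra identity swaps and analyse one average per video, checking against a few hand-corrected recordings. Edge and centre will be reported separately, because pooling can conceal effects. Support for 3 mm comes from one strain, so unusually large flies will require a two-height pilot.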